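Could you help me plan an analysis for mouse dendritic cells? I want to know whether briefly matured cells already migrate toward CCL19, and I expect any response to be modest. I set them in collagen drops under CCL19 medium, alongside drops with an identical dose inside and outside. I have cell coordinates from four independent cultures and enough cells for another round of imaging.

Most people would first subtract the outward velocity in the identically dosed drops. That could erase your modest response. Collagen may retain chemokine, lowering its free concentration inside, so those cells could also be following a gradient. A drift half as large as your response would halve your estimate.

1. In the next round, split each culture four ways, with CCL19 outside only, nowhere, in both compartments, and inside only.
2. Choose one time window from your existing movies and keep the frame interval fixed. Calculate v as the mean change in distance from the drop center per minute.
3. Check that v(nowhere) is close to zero, then report v(outside) − v(nowhere), with a confidence interval across cultures.
4. Look for negative v(inside), which ties direction to CCL19.
5. Take speed(both) − speed(nowhere) as chemokinesis.
6. List v(both) separately. Support for this drift is sparse, comes from neutrophils, and leaves the cause unsettled, so your own value matters. If it is positive, v(outside) − v(both) is conservative, and finding no difference cannot rule out chemotaxis.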